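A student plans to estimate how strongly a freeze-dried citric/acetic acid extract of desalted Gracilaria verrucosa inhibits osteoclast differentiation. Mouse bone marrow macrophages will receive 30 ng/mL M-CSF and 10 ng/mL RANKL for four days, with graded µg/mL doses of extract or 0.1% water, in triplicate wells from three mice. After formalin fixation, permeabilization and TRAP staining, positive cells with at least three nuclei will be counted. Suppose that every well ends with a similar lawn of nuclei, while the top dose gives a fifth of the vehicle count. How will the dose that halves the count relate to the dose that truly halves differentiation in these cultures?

An extract could lower the osteoclast count by killing precursors or stopping their growth, which would make it seem a more potent inhibitor of differentiation than it is. However, cell loss sufficient to explain an 80% fall would visibly thin the cultures, and every well has a similar lawn of nuclei. Since fusion conserves nuclei, comparable numbers of cells were available at each dose, and fewer became multinucleated and TRAP-positive. The top dose also takes the count well below half, so the midpoint can be interpolated for each mouse from counts normalized to vehicle. The dose that halves the count will therefore be essentially the dose that halves differentiation.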